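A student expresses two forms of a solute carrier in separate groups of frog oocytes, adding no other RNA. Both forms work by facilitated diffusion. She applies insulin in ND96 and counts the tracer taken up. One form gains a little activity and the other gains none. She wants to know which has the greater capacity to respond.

**Can she rank them yet?**

No. Insulin is acting through the oocyte's endogenous receptor, and the 2 mM K⁺ in ND96 can conceal a severalfold effect, even making the stronger fold responder look weaker.

**What should she change?**

She should substitute NaCl for the KCl during both treatment and uptake, keeping a parallel ND96 arm. Each arm needs untreated and water-injected controls.

**Will fold change then settle the question?**

It will not, because omitting K⁺ may raise one baseline more, shrinking that ratio. She should also compare background-corrected stimulated minus basal uptake.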